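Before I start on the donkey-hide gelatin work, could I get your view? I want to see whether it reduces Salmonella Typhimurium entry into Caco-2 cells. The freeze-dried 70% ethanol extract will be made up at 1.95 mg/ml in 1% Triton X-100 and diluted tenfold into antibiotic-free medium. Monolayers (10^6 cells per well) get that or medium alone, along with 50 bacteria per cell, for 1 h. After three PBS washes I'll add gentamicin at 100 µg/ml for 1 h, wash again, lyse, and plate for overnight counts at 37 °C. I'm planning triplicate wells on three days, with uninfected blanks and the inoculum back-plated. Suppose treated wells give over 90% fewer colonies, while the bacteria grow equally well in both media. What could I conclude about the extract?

A gentamicin protection assay measures entry only if the host cells stay attached and keep their membranes intact. Treated and control wells must therefore be equally able to shelter bacteria, and here they differ by more than the extract. A tenfold dilution of the stock leaves 0.1% Triton X-100 in the treated wells, while the controls receive none.

That is about 1.6 mM detergent, several times its critical micelle concentration and within the range used to lyse cells at the end of this very assay. An hour of exposure should permeabilise or strip most of the monolayer. Bacteria would then be washed away with the debris or reached by gentamicin, which is easily enough to explain a loss of over 90%. Equal growth in the two media offers no reassurance, because the outer membrane makes Salmonella tolerant of Triton. Neither the uninfected blanks nor the back-plated inoculum would reveal the damage through their counts.

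The extract might also harm Caco-2 cells and mimic reduced entry in the same way. At 0.195 mg/ml of gelatin-derived material, that is much less likely than detergent lysis, and it can only be assessed once the Triton is removed.

The result would therefore support no conclusion about the extract's effect on invasion, and its likeliest cause would be destruction of the monolayer by the vehicle. Adding a matched Triton control would expose the problem but would not rescue the experiment, since both arms would lose their cells. The extract should instead be dissolved in medium or water, or in DMSO kept to about 0.1% final, and compared with the identical vehicle. If microscopy and an LDH release or dye exclusion test confirm intact monolayers under the infection conditions, a reduction that persists could reasonably be read as reduced entry.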